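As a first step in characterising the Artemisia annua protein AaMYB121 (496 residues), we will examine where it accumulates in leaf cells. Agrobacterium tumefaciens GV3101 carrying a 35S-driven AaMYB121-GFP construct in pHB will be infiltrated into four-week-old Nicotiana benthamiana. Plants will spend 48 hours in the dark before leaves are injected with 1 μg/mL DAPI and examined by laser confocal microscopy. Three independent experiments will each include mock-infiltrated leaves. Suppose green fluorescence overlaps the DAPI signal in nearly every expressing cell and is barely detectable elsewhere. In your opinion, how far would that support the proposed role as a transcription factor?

The result would be good evidence that AaMYB121 accumulates in the nucleus, as expected of a transcription factor. It would support the proposed role without establishing it, since many nuclear proteins do not regulate transcription.

Could the GFP tag be responsible for the pattern? Free GFP does enter plant nuclei, because at about 27 kDa it diffuses through nuclear pores. However, it has no nuclear targeting signal and also clearly labels the cytoplasm, outlining each epidermal cell and its cytoplasmic strands. Neither the tag's own behaviour nor GFP cleaved from the fusion would give fluorescence that is barely detectable outside the nucleus. Moreover, 496 residues contribute roughly 55 kDa, making the fusion about 82 kDa, too large for efficient passive entry. Its concentration in nuclei therefore points to import directed by the AaMYB121 portion. A GFP-only sample is a customary comparison, but this interpretation does not depend on it.

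The design suits a first step. DAPI identifies the nuclei, mock-infiltrated leaves show the level of autofluorescence, and the same pattern in nearly every expressing cell across three experiments would demonstrate reproducibility.

The authors could state that AaMYB121-GFP localises to the nucleus in N. benthamiana leaf cells, consistent with a function as a transcription factor. Establishing that function would be the next stage, using a DNA-binding assay on a candidate promoter and a reporter assay for activation or repression.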